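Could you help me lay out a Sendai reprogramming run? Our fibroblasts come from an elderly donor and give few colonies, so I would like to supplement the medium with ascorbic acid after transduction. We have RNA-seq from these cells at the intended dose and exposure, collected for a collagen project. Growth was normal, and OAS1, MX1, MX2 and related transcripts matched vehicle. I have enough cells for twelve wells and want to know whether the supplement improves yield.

Most people would simply split the transduced cells between supplement and vehicle and count colonies, and that is the right plan here.

An additive becomes a concern with Sendai when it turns on interferon response genes, because the vector depends on continued RNA replication. That is the likely, though unconfirmed, reason CM272 can wipe out colony formation, and in such a case you would drop the additive or change vector. Your expression data show that ascorbic acid leaves those genes at baseline in these cells, so you have no such reason to alter course.

1. Transduce one pool of fibroblasts following your usual protocol.
2. Assign six wells to ascorbic acid and six to vehicle, recording the number of cells seeded in each.
3. Feed both groups on the same schedule, adding the supplement fresh because it oxidizes in medium.
4. Around day 30, count alkaline phosphatase-positive colonies and divide by cells seeded.
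5. Compare the mean efficiencies, taking account of the spread between wells, and confirm any gain in an independent transduction.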